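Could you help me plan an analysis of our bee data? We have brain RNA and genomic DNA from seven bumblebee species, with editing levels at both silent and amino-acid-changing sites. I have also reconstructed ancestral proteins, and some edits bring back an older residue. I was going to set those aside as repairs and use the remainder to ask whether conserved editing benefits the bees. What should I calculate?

Leave those sites in. Beneficial editing also needs G to be tolerated, and your remaining sites could now prefer G anyway. Ask how much replacement by G should occur if editability were worthless.

For each path, hide the descendant during conservation filtering and ancestral calling, since a genomic G cannot show editing. Require editing in two other bees, at least one descended from the ancestor, and average their levels.

Count recoding and silent sites above 10% (N, S) and below 5% (Nw, Sw). Assuming weak sites prefer A and stronger unwanted editing is purged at least as well, at most NA = S × Nw/Sw prefer A. Expect at least NA × RN + (N − NA) × RS substitutions, where RN and RS are nonsynonymous and synonymous A-to-G rates at similarly filtered background adenosines.

Simulate the sampling error in rates and counts. A significant deficit supports adaptation for the set, although you may have too few sites to detect one. Cephalopod findings conflict and may not transfer to bees, so change the species set and calling rule one at a time.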